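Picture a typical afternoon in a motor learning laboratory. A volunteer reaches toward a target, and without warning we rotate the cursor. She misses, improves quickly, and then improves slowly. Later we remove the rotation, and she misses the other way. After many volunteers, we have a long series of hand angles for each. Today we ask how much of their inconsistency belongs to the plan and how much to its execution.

Your instinct will be to give each source one fixed variance. You would get a lovely learning curve, but too much execution noise and too little planning noise, because the fast process appears to be noisiest when it contributes most.

So, in your two-rate model, give the slow state planning variance s², and give the fast state s² + κ²x_f², where x_f is its current value. Fit each person by Kalman-filter maximum likelihood, letting execution noise enter both the reach and the next correction. For x_f², use the squared predicted mean plus its variance.

Could big errors simply make execution sloppier? Set κ to zero and try execution variance σ² + λ²(previous error)², alongside the fully constant model. AIC may barely separate them. Instead, subtract each noise-free trajectory and follow the residuals' lag-one autocovariance through 21-trial windows, averaging across people. A noisy plan lingers, pushing that curve up. An execution slip gets corrected, pulling it down. The evidence is still modest, so simulate all three models and see which reproduces your curve.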